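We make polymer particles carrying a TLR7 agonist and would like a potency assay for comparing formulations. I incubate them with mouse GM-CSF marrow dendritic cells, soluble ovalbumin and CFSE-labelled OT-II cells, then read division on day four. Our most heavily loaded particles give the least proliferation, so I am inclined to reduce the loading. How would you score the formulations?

Hold the loading decision for now. More agonist may mean more nitric oxide and prostaglandin E2, both of which restrain T cells. You need to remove both to see stimulation, as inhibiting nitric oxide synthesis alone restores very little.

Test every formulation, empty particles, free agonist and vehicle, each with and without 25 μg/ml ovalbumin. From time zero, use four parallel treatments: solvent, L-NMMA (40 μM), indomethacin (10 μM), and both together. After four days, assess division, viable numbers, dead CD4 cells, nitrite and PGE2. Particles change delivery, so verify that these doses actually lower the mediators, and titrate if necessary. Empty particles will expose carrier toxicity.

Score each formulation as its response divided by the ovalbumin-only response in that treatment. Keep the dual-inhibitor score for stimulation and the solvent score for suppression.

A high rescued score does not vindicate heavy loading. Particles causing less suppression and mediator release could still immunise better. That idea has little evidence behind it and needs validating for particles, so compare expansion in mice near day eleven.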